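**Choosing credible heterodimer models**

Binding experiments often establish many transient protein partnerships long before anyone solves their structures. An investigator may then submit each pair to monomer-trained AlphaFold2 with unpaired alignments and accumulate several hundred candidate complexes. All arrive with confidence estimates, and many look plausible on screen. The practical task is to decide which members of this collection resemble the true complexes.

A physical score is usually the better guide. Whole-model pLDDT rewards good folding even when docking has failed. Interface pLDDT is only marginally better than pTM at detecting near-native poses, and rivals energy at this task only when the target is high accuracy. Incorrect models often have sparse contacts, which an energy function readily detects.

Begin with constrained relaxation, since atomic overlaps otherwise distort the result. In Rosetta FastRelax, restrain backbone and side chains to the predicted coordinates and keep the constraints at full strength throughout. Next, obtain the REF15 cross-interface energy from InterfaceAnalyzer. More negative values are better, and about −16 Rosetta units is a starting threshold. High confidence corroborates a passing model, while moderate confidence does not overturn it.

Not all laboratories find the same benefit. Test it on related complexes of known structure, select the threshold that maximises sensitivity plus specificity, and check that energy outperforms interface area among models whose chains touch. A passing score does not demonstrate that an untested pair binds.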